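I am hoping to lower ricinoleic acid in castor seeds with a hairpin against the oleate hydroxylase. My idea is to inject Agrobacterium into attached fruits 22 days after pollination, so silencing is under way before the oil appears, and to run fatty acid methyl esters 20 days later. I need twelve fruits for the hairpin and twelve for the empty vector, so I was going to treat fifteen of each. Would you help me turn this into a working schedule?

Move the injection to about 40 days after pollination. At 22 days you would probably have nothing to analyze, because seeds that young nearly all abort within 20 days of injection, even though many look fine at first. At 40 days they are sturdier and making oil at their fastest, so the hairpin still has plenty to influence.

You also need more fruits, since up to about 60% will be lost even then. Divide the number required by the product of the surviving fraction and the expressing fraction. Twelve divided by 0.4 gives a minimum of 30 per group, rising to 40 if you assume three quarters of survivors express.

Grow the bacteria to optical density 0.2 and resuspend them in an equal volume of MS medium with 30 g/L sucrose and 100 µM acetosyringone. Push a 0.33 mm needle into the endosperm, make a second hole to relieve pressure, and deliver about 300 µL. Harvest after 20 days, verify silencing, and compare both oil and abortion with same-age controls. Oil already stored will dilute the decrease.

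This timing rests on limited evidence, so open spare fruits first to check that they are accumulating oil and not yet drying.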